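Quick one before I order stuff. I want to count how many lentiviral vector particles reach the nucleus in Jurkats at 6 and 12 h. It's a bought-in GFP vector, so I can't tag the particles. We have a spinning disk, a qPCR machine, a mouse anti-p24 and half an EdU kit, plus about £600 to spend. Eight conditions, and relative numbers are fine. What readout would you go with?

I'd use qPCR for 2-LTR circles. They form in the nucleus, so they give a relative measure of entry, and primers, probes, master mix and DNA columns should fit your budget.

Infect about a million cells per sample at an MOI of 5 to 10, synchronizing by spinoculation. Extract total DNA and run 200 to 500 ng per reaction, normalizing to a reference gene such as RPP30. Measure late reverse transcripts too, to separate reduced import from reduced DNA synthesis. DNase-treat the vector and include a 10 µM nevirapine control to reveal plasmid carryover.

Before ordering, check the primers against your vector map, because the usual self-inactivating U3 deletion removes some published binding sites. Then pilot one condition at 6, 12 and 24 h, since circles may be barely detectable at 6 h.

If 6 h is essential, or your conditions affect reverse transcription or integration (blocking integration increases circles), buy a rabbit lamin B1 antibody and count nuclear p24 spots in spinning disk stacks instead. Host CPSF6 masks nuclear capsid, so Jurkats may need both 15 µM PF74 before fixation to displace it and 10 minutes in ice-cold methanol afterward. Pilot each alone and both against DMSO and no-vector controls. Use the shortest effective pulse (try 30 to 120 minutes), since PF74 blocks further import and may make spots disappear. Save the EdU, because replicating Jurkat DNA would swamp the vector signal.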